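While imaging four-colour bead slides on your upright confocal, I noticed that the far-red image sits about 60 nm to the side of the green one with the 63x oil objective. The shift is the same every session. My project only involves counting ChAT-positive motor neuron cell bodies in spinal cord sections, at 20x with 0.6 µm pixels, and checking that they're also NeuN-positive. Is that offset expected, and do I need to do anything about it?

Yes, that offset is expected, and you don't need to do anything about it. A small, reproducible shift between green and far-red is normal, and usually comes from residual chromatic aberration or slight alignment differences between the light paths. At 60 nm, it is well below the roughly 200 to 250 nm resolution of your 63x objective.

It is also a tenth of one of your pixels, and motor neuron cell bodies are tens of micrometres across. The 20x objective will have its own offset, but even a shift of a whole pixel wouldn't change whether you call a cell double-positive. Registration would only matter if you later measured colocalisation of tiny structures such as synaptic puncta.

Your effort is better spent on consistent counting. Use matched spinal levels, sample sections at a fixed interval, count only ventral horn cells with a visible nucleus, and work blind to group, with the animal as your n.

Do expect some ChAT-positive cells with little or no NeuN. Gamma motor neurons are typically small and NeuN-weak or negative, and NeuN can also fall after injury, so record those cells separately instead of discarding them.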